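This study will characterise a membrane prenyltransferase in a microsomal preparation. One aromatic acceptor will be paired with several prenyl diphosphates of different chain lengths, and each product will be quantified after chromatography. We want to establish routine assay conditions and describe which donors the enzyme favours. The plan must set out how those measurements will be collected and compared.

Before ranking anything, we will titrate magnesium separately for every donor, at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Optimising on one donor and reusing its buffer can handicap another. With human UBIAD1 in insect-cell microsomes, the supplement promotes geranyl and farnesyl transfer yet inhibits the reaction with 100 nM geranylgeranyl diphosphate.

For our enzyme this is a risk to check, since related enzymes generally need magnesium and even UBIAD1 results vary by lab. Purified from yeast and given 10 µM of that same long donor, it gains activity with magnesium and favours a lower pH.

We will accordingly test pH 7.0 and 8.5 as well. Any magnesium response will be compared with NaCl at equivalent ionic strength, and called nonspecific if the two agree. Unsupplemented activity will not be interpreted as metal independence.

Preferences will be tabulated in a single buffer and at individual optima, with magnesium stated throughout. Routine assays will include magnesium for rising curves, exclude it for falling curves, and use any convenient tested level for flat ones.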